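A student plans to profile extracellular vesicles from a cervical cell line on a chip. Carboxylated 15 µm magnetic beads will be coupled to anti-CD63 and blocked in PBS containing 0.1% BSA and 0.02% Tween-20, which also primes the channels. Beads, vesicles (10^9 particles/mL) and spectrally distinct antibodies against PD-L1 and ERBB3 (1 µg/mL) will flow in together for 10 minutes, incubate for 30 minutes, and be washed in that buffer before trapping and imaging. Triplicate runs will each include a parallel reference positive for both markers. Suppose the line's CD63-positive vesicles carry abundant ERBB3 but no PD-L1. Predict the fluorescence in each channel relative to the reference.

We are borrowing a bead immunoassay built for soluble proteins, which tolerate detergent. Our target is a membrane particle, and it must keep CD63 and ERBB3 together, so could Tween-20 break that link? At 0.02% it is a little above its critical micelle concentration, but it is a mild detergent, and cholesterol-rich vesicles generally withstand far more. We would need extensive solubilisation to lose an abundant marker, which is unlikely in this short exposure.

Next we should ask whether antibodies or vesicles could simply stick to the beads. The beads are blocked, the antibodies are only about 7 nM, and we wash in BSA and Tween before imaging. Sticking would have to rival specific binding to mislead us, whereas we expect a low background. Vesicle-free and isotype-coated bead runs would measure it. Co-incubation is also reasonable, because capture and detection use different proteins, and roughly 4,000 molecules of each antibody per vesicle leaves ample label.

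So we predict clear ERBB3 fluorescence on the test beads and PD-L1 near background, with the reference bright in both channels. The PD-L1 ratio should be close to zero after background subtraction. The ERBB3 ratio should be substantial, though whether it falls below or above one depends on the reference's own ERBB3 content and vesicle loading.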